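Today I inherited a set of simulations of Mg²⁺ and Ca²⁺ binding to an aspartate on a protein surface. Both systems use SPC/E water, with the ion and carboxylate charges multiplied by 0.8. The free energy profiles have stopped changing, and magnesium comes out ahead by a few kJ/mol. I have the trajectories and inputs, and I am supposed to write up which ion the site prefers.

Calcium appears to keep more of its charge than magnesium does when oxygen coordinates it. A shared factor of 0.8 can therefore describe Mg²⁺ acceptably while underbinding Ca²⁺, creating roughly 3 kJ/mol of false preference. That could be my whole signal, and longer runs would not remove it.

I need to calibrate each ion against acetate first. I will start Mg²⁺ at 0.80 and Ca²⁺ at 0.85, scaling the partner to match and keeping each box neutral. Metadynamics should bias both ion–carbon distance and water coordination, since dehydration is slow. After correcting for standard volume and activity, and checking the bound cutoff, I want −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺. Missing either experimental range means adjusting that ion's factor.

Then I will rerun the protein and report its selectivity beside acetate's, crediting the site only if it clearly exceeds that baseline. The 0.85 has not been validated against protein affinities, and an excess of 1–2 kJ/mol will stay unresolved.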